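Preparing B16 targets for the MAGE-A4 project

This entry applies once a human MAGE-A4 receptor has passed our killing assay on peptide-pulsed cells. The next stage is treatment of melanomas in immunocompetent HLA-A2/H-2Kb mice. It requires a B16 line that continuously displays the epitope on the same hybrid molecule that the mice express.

1. Fuse human β2m leader, epitope, a 15-residue cysteine-free glycine-serine linker, mature human β2m, a 20-residue glycine-serine linker and the anchored hybrid chain, so that display bypasses processing.
2. Retain Y84 and add H74L (mature numbering). Together with human β2m, this is the best-supported combination, although the decisive feature is unidentified.
3. Avoid backbones pairing mouse β2m with Y84A or a disulfide trap, because validated receptors may ignore them completely.
4. Require killing above an irrelevant-epitope control before implantation, because the evidence for this design covers only one epitope.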